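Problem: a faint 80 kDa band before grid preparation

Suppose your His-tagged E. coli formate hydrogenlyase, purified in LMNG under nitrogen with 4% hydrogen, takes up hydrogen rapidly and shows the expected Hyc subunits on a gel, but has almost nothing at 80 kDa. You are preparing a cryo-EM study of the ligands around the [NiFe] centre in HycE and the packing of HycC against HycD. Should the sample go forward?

Most people would check the chamber's oxygen reading and carry on with the anaerobic sample, and here that is correct.

The 80 kDa subunit is FdhF, which is almost entirely lost when this complex is purified anaerobically under hydrogen. Its absence matters when the goal is to see how FdhF attaches. In that case you would purify in air to keep some of it bound.

Your targets are the [NiFe] centre and the membrane arm. Neither requires FdhF to be present, and both are better preserved by your current procedure. An air preparation would have an impaired active site, about one-twentieth of the hydrogen-uptake activity, and more complexes lacking HycC and HycD.

Confirm that oxygen stays below 1 ppm and that degassed buffers have spent over 24 hours in the chamber. Use the earlier of the two main gel-filtration peaks, as the later one has no membrane arm, and protect the sample from air during freezing.

Record that the preparation is depleted of FdhF, and make the grids.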